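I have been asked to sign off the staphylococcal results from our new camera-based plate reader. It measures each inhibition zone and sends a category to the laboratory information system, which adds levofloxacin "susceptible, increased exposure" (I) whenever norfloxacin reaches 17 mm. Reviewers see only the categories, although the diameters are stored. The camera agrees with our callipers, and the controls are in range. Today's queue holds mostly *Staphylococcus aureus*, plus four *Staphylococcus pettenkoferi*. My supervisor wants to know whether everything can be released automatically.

A quick approval could send out a resistant *S. pettenkoferi* labelled as treatable. Its norfloxacin zones usually measure about 36 mm, so a levofloxacin-resistant isolate can shrink to 22–25 mm and still satisfy the software. Accurate measurement and good controls cannot tell me whether a cutoff suits a species.

What I need most are the stored diameters, each beside a species identification. The *S. aureus* rule is well validated and can stay. For *S. pettenkoferi*, I will have any passing zone below about 30 mm hold levofloxacin as pending and order a minimum inhibitory concentration (MIC). If the drug may be used for bloodstream or bone infection, I will consider an MIC at any diameter. Isolates that fail the screen also get one if the drug is needed, because some resist only norfloxacin.

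Under EUCAST version 15, I will report an MIC above 1 mg/L as resistant, and one above 0.001 up to 1 mg/L as I. If we cannot test, the report will say "not determined" and give the reason. Where broth microdilution contradicts the disc, I will confirm with a gradient strip. Sequencing gyrA and parC could add support. Confirmed resistance must overwrite the automatic entry.

My 30 mm trigger is unvalidated and the evidence is thin, so a small zone must never generate a resistant report by itself. To check the trigger, I will collect MICs across our stored *S. pettenkoferi*, one isolate per patient, and plot the zones against them. I will look for isolates between 17 mm and the main cluster, then put the trigger near that cluster's lower edge. Our miss rate will be the number of resistant isolates that passed divided by all resistant isolates. With few resistant isolates, that estimate will be rough.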